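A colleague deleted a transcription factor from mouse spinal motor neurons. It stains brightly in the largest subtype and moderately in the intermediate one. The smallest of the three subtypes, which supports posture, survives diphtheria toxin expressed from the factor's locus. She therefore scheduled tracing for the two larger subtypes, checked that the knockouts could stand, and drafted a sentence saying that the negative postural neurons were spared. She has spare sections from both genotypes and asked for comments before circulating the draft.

Neither observation establishes that these neurons were spared. Ablation has a threshold, and a cell below it may still contain a useful amount of the factor. Standing, meanwhile, is possible with impaired postural control.

The most important addition is a direct expression measurement. She should label the neurons retrogradely from muscle, confirm subtype with markers, and quantify fluorescent in situ signal per cell as mean intensity minus background, using knockout sections to establish specificity.

If transcript is present and size follows expression across subtypes, she should expect the smallest neurons to become smaller still. They belong in the tracing schedule, compared within matched motor pools and segments, with attention to whether the highest-expressing regions change most. Cell counts will help separate shrinkage from loss. She should also measure sway or sustained postural performance, since the likely deficit is partial.

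If sensitive measurement finds no transcript, predicting no direct effect is reasonable. Support for the shift comes from a single factor in the retina, so she needs pilot measurements here. Any postural deficit could also involve the other subtypes until deletion is restricted to these cells.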